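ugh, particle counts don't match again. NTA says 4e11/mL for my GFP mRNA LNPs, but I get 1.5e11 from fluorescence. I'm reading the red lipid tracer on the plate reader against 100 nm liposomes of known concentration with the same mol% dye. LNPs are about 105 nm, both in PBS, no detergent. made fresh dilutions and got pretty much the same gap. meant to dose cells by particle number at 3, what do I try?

Dose by NTA at 3, and record the mRNA dose too. Liposomes are a poor number standard because a filled LNP holds roughly four times more lipid. That should make fluorescence overcount, though, so something else is pulling your number down.

I'd suspect dye quenching or loss first, then a wrong standard concentration, then NTA background. Read both samples with and without 1% Triton. Greater brightening of the LNPs indicates quenching, so use the lysed readings to calculate total lipid. Also run your PBS on the NTA and subtract any background.

As a tiebreaker, 4e11/mL implies roughly 0.25 mM lipid, or 5 to 15 µg/mL mRNA by RiboGreen at typical loading. If RNA agrees, go ahead. If it's far lower, dose by RNA mass and save an aliquot to recount.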